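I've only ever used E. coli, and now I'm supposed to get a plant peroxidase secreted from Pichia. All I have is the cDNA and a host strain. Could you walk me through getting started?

I'd clone the mature peroxidase into pPICZ alpha A, which provides methanol induction, a secretion leader and Zeocin selection. The main difference from E. coli is that you integrate the DNA, so clones vary and need screening. Allow four to six weeks.

1. Identify your strain. X-33 is ready to use, GS115 needs histidine in minimal media, and KM71H grows slowly on methanol.
2. Design the insert. Use SignalP and homologues to identify and remove the plant signal peptide and any C-terminal vacuolar propeptide. Fuse the remainder in frame with the alpha-factor leader and a C-terminal His tag, and make an untagged version too.
3. Clone in E. coli on low-salt LB with 25 µg/mL Zeocin, then sequence.
4. Linearize 5 to 10 µg with PmeI or SacI, checking that your insert isn't cut, and desalt into water.
5. Wash log-phase cells in cold water and 1 M sorbitol, then electroporate at 1.5 kV in a 2 mm cuvette. Recover for two hours in sorbitol and YPD, plate on YPDS with 100 µg/mL Zeocin, and allow three days at 30 °C.
6. Restreak 12 to 24 clones and an empty-vector control. Grow overnight in BMGY (buffered glycerol medium), then transfer to BMMY (its methanol counterpart) at OD 1. Shake hard at 25 °C, adding 0.5% methanol daily for four days. Include 10 to 25 µM hemin, since heme often limits activity.
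7. Assay the medium daily with 1 mM ABTS and 0.5 mM hydrogen peroxide at pH 5, reading at 414 nm. Commercial horseradish peroxidase is a handy positive control. Avoid azide, which inhibits the enzyme.
8. Freeze the best clones in glycerol and scale up in baffled flasks.

Expect a few mg/L or less initially and a high, glycosylated smear on gels, so trust activity first. If it's absent, blot cells and medium. Secreted but inactive protein calls for more heme and some calcium, retained protein for 20 °C or another leader, and no protein for a codon-optimized gene. Invitrogen's free EasySelect manual has all the media recipes.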